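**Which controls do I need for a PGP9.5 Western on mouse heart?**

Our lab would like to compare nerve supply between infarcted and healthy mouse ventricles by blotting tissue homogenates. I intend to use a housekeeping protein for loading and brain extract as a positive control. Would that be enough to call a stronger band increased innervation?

No, because neither control reveals which cells made the protein. Cardiomyocytes account for around three quarters of it in healthy mouse myocardium and drive its rise after infarction. Hold back tissue from each group and double-label sections for PGP9.5 and sarcomeric α-actin, with an isotype control and unchanged exposure. Imaging is probably your best route to innervation too: add tyrosine hydroxylase for sympathetic nerves, then measure fiber area outside myocytes per myocardial area at matched sites. Unless your band demonstrably follows the fibers, call it total myocardial UCHL1, the enzyme's own name.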